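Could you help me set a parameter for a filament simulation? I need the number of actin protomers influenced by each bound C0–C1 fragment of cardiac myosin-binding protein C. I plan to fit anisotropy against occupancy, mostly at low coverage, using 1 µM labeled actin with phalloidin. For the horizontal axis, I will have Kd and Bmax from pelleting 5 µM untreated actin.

Your constants come from pellets formed under different conditions from your anisotropy samples. On dilute, labeled, stabilized actin, C0–C1 binds about half as much as such constants predict, for reasons still unknown. At low coverage, the fractional response is roughly occupancy times the number of protomers influenced, so your parameter could come out about half its true value.

Don't simply double it. Cosediment 200 µl samples at 1 µM actin across your titration, matching label, phalloidin, buffer and temperature. Fit against the measured fragments per protomer, and put that result in the simulation.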